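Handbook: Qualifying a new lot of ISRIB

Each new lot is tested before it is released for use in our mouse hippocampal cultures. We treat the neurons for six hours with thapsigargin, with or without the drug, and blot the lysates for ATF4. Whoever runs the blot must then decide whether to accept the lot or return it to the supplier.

1. Judge the lot by ATF4 suppression in stressed HEK293 cells. In rat cortical neurons given 100 nM thapsigargin, 500 nM ISRIB partly restores translation yet barely lowers ATF4, despite suppressing it in neighboring non-neuronal cells. Neuronal blots could therefore condemn good drug.
2. Measure neuronal translation by homopropargylglycine incorporation, because recovery reveals activity that ATF4 can miss.
3. Include 2 µM GSK2606414. This PERK inhibitor should suppress neuronal ATF4, making it a control but no substitute for ISRIB.
4. Check both readouts in your mouse cultures, since evidence is limited and laboratories disagree.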